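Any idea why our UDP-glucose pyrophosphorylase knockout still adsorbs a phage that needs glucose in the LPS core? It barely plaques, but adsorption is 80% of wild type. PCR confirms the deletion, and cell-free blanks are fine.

My best bet is that your knockout still has some core glucose. Deleting the pyrophosphorylase (galU) cuts the UDP-glucose supply but leaves the transferase intact, so it can be leaky. With about a million LPS molecules per cell, even a small remainder might adsorb phage well yet support plaques poorly, though that needs checking for your phage.

I'd consider these causes, in order:

1. Some core glucose remains. PCR confirms the deletion but not the LPS structure. Restreak to exclude wild-type contamination, then measure adsorption beside wild type and a mutant lacking the first core glucosyltransferase (waaG in E. coli), which cannot attach the sugar. If waaG loses adsorption, residual glucose is likely. Also run proteinase K-treated lysates of all three on a silver-stained Tricine gel and look for fuller-length core in your knockout, though a trace may not show.

2. Binding is reversible. The phage may bind truncated LPS or an outer membrane protein but need glucose to eject its DNA, and a standard assay counts anything that pellets. After adsorption, compare direct centrifugation with a sample diluted 100-fold in broth and left for 5 to 10 minutes before spinning. If phage reappear in the mutant's supernatant but not the wild type's, report irreversible adsorption instead.

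3. The endpoint hides a large rate difference. If wild type finishes binding in two minutes, a much slower mutant can nearly catch up by fifteen. Sample at 1, 2, 5 and 10 minutes, using about 10^8 cells/ml and an MOI of 0.01, and compare rate constants.

4. The block comes after entry. T-even-like phages need host UDP-glucose to glucosylate their DNA, so progeny from your knockout can be restricted in the next round, giving poor plaques despite good adsorption. If yours is one, test the knockout in a background lacking McrA and McrBC.

Start with the dilution test and time course, which fit into one afternoon, and include waaG. Use it as your negative control only once it fails to adsorb, since poor plaquing doesn't prove the receptor is gone. If those don't settle it, complement your knockout to exclude polar or secondary effects.

It's also worth picking a few of the rare plaques and retitring them on both strains. If they now plate efficiently on the knockout, they are host-range mutants, and sequencing them may identify the receptor-binding protein.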